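A circuit modeller would naturally assume that enough repressor brings every T7 promoter down to the same background. In E. coli each keeps a leak that grows with its strength and the polymerase supply, possibly because polymerase gets in before repressor rebinds to newly copied DNA.

A fly geneticist would likewise trust a classic null of the receptor Draper. Yet some protein remains, probably sustaining the pruning of neurons and suggesting a second receptor where none is needed. In both cases, reduced is mistaken for absent.

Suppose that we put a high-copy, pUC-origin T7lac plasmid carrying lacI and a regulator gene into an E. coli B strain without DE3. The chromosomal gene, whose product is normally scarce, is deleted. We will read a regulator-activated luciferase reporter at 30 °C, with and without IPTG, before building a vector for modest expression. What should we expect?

This cassette is also presumed dead with its coding sequence intact, and such remnants can be amplified into full effects.

| Part | Circuit | Fly | Here |
|---|---|---|---|
| Supposed zero | Full repression | Classic allele | No T7 polymerase |
| Magnifier | Strong drive | Little receptor probably needed | Many copies, little protein needed |

Predicting darkness may therefore underestimate the signal and commit us to needless cloning.

Neither parallel predicts dose control. However, an RSF-origin T7lac plasmid in non-DE3 K-12 can give IPTG-dependent expression above native levels, perhaps through host polymerase. With another backbone and host, suspect this and check. Titrate the existing plasmid at 0, 3, 5, 10 and 15 µM IPTG, adding 100 and 1000 µM. Immunoblot beside wild type with a regulator-specific antibody, include empty vector, and pick the dose from the blot before building anything.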